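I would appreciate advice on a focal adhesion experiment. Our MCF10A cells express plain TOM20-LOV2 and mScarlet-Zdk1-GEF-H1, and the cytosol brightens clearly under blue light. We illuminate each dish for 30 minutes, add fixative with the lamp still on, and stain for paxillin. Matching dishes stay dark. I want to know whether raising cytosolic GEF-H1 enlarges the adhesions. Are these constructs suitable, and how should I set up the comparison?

Your cells are fixed while still illuminated, so the experiment depends only on release, and your constructs are suitable. The plain anchor's tendency to aggregate matters when cargo must return to mitochondria in darkness, as in tests of relaxation or repeated stimulation. You have no such phase, and rebuilding the anchor or adding cells to cover failed recovery is unnecessary.

Choose the lowest light power that gives full release, and confirm in live cells that the cytosolic signal stays raised for 30 minutes. Measure it by epifluorescence, away from the nucleus and dense mitochondria. Handle and fix the dark dishes under red light. Include lit and dark cells carrying mScarlet-Zdk1 without GEF-H1, to reveal any effect of illumination itself.

Stain all conditions together, select cells within the same expression range, and segment paxillin with identical settings while blinded to treatment. Summarize adhesion area per cell, then compare lit and dark conditions using independent experiments as replicates. An increase beyond that in the control construct supports enlargement by released GEF-H1.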